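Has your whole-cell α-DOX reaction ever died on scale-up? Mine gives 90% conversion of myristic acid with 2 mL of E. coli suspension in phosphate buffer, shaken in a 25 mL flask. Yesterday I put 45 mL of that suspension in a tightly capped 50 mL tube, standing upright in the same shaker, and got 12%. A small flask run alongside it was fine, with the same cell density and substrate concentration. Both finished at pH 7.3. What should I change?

Your tube almost certainly ran out of oxygen. α-DOX uses one O₂ per fatty acid, the buffer holds only about 0.25 mM, and the cells respire too. A nearly full, upright tube also barely mixes.

1. Put the 45 mL in a 500 mL flask, ideally baffled, with a breathable closure.
2. Shake at 200 to 250 rpm alongside your small control.
3. Sample over time, since the larger volume may take longer.

If conversion still lags, split the batch between flasks or lower the cell density and run longer. Avoid sparging, which causes foaming and can strip out the tridecanal. Should good aeration not fix it, check that the myristic acid is dispersing, and add the stock slowly while swirling.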